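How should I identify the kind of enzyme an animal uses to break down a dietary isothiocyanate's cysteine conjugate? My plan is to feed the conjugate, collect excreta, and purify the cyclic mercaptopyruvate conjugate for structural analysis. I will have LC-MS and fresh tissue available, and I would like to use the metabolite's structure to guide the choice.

That structure alone won't prove transamination. With sulforaphane products from cabbage stem flea beetle feces, a nitrogen-retaining amino analogue partly converts to it during purification. The extent is unknown, as is whether other systems behave alike, so check yours. Search crude extract, against a precursor-free diet control, for a peak 0.984 Da lighter, though absence won't exclude earlier conversion. If it appears, feed [¹³C₃,¹⁵N]cysteine conjugate; gaining four daltons rather than three shows retained nitrogen. Try testing tissue extracts for keto acid or oxygen requirements, and pursue both transamination and amino-group oxidation until assays decide.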